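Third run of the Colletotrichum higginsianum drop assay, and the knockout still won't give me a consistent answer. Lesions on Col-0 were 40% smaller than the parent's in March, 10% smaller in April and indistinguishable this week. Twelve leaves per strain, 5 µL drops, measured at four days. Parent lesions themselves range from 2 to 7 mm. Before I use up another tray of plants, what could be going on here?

My best bet is that the knockout has a small effect or none, and the assay is too noisy to tell which. With parent lesions spanning 2 to 7 mm, twelve leaves can easily give differences of 20% by chance, so March may have been an overestimate. I'd consider three causes, in this order:

- Leaves and plants vary more than the strains do. Put parent and knockout on opposite sides of the same midrib, alternating sides, and use three leaves of matched age on plants four to five weeks old. Keep the lid sealed at about 25 °C, since drying drops give small lesions.
- The inoculum differs between runs. Harvest both strains from plates of the same age, around 7 to 10 days, wash the conidia and count twice. A heavy dose can mask a mild defect, so compare 100,000 and 500,000 conidia per mL.
- The knockout culture has changed. Three runs don't establish a trend, but residual wild type could be taking over if you've been subculturing. Restart both strains from frozen stocks, and isolate single spores if the knockout is mixed.

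Before using more plants, plot the individual lesions by run. If the parent shifts while the knockout holds steady, suspect conditions or the parent's inoculum. PCR your current knockout for the deleted sequence, with the parent as a positive control, and check overnight that both strains germinate and form appressoria on plastic.

Then use twelve plants per dose, photograph at days three, four and five, and measure blind. Analyse the paired differences averaged per plant, recording failed infections separately. Include a second independent knockout if you have one.

If a difference appears, repeat it twice and complement. If not, score the proportion of appressoria forming primary hyphae at about 48 hours, which can reveal a delay that lesion size misses. If that matches too, report no detectable defect, with a confidence interval.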